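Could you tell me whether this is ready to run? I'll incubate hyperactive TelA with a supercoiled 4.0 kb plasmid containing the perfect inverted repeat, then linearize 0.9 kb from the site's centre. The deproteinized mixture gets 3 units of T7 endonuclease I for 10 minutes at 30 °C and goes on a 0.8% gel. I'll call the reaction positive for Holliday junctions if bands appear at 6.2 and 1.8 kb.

Look at where your scoring rule comes from. It takes a cutting pattern established for asymmetric structures and applies it to a symmetric one. When two pairs of strands are equivalent, cleavage may not stop at one pair, and the pieces then come out smaller than predicted.

Your arms are 3.1 and 0.9 kb, and both of your diagnostic bands need two of them to stay joined. If few do, you'll record a successful reaction as negative.

That is a real risk here. T7 endonuclease I converts these junctions mostly into individual arms, even under your mild conditions. Symmetry is only the suspected reason, and overdigestion hasn't been excluded. Nor is altering the centre of the repeat a dependable cure.

So change the rule before starting. Expect 3.1 and 0.9 kb as the main products, the smaller staining more faintly, and treat 6.2, 4.0 and 1.8 kb as secondary. Purify the slow species before digestion, because leftover substrate hides the 4.0 kb product. Include an undigested portion, since normal telomere resolution also yields arm-length pieces, and digest some unreacted linear plasmid to exclude cutting at the site itself. With those lanes clean, score conversion of the slow band into single arms as support for a junction.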